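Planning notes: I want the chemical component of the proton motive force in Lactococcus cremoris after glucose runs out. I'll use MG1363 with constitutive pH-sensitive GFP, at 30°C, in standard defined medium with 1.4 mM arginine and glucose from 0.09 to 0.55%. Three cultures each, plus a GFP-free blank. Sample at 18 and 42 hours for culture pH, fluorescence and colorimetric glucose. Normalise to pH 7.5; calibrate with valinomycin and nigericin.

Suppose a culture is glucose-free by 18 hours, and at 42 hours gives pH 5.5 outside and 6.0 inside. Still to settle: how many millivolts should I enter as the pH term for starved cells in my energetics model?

The chemical term is 2.303RT/F multiplied by the pH difference. At 30°C the factor is about 60 mV per unit, and the difference here is 6.0 − 5.5 = 0.5 unit, alkaline inside.

Could arginine still be feeding these cells? MG1363 has the arginine deiminase pathway, which yields one ATP and two ammonia molecules per arginine. However, there is only 1.4 mM to start with, some goes into protein during growth, and the pathway becomes active as glucose runs out. At roughly a few tenths of a gram of dry cells per litre, even a modest rate of about 1 mmol per gram per hour would clear the remainder in several hours. By the 42-hour sample, glucose has been absent for at least a day, so arginine should be long gone too. Any lasting effect of its ammonia on the medium is already included in the measured external pH.

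I can treat these cells as starved and enter 30 mV favouring proton entry, which is −30 mV under the convention Δp = Δψ − 60(pH inside − pH outside).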